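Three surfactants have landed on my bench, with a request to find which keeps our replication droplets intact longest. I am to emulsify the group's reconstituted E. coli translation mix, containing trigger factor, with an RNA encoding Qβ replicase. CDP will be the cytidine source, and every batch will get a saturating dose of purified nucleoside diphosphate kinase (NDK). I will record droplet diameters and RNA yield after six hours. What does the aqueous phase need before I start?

The CDP makes me think about where the CTP comes from. When a reaction is supposed to rely on newly translated NDK, unwanted enzyme matters a great deal. Trigger factor preparations can carry high NDK-like activity even after stringent repurification, so for that kind of job I would drop trigger factor, repurify the other proteins and wash the ribosomes.

Here, though, I am adding a saturating dose of NDK myself. CTP production is meant to run from the first minute, and nothing I conclude depends on which molecule of enzyme did the work. If the trigger factor brings in host NDK, it adds a little to an activity already in excess. If it brings adenylate kinase, that is simply part of the same aqueous phase in all three emulsions. Neither could create a difference between surfactants.

So I need only our usual recipe. I will make one master mix with trigger factor in it, split it three ways, and choose the surfactant that best preserves droplet size while supporting good RNA yield.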